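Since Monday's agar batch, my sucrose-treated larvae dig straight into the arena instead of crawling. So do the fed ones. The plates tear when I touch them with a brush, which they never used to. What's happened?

Monday's agar is almost certainly too soft. Larvae burrow readily into a weak gel, and the tearing, together with fed animals digging too, points to the plates.

The likely causes, in order, are these:

- There was too little agar or too much water. Check the weight and volume, and whether someone followed a softer recipe.
- The agar wasn't fully dissolved or mixed, especially if firmness varies between plates. Boil until no translucent grains remain, and swirl well before pouring.
- The powder changed. Check for a new lot or product, since gel strength varies and you may need a higher percentage.
- The agar was overheated, repeatedly remelted or heated with acid. Make it fresh, and add anything acidic after cooling to about 60°C.

Discard the batch and pour a carefully weighed one at 2% (2 g per 100 mL). Let it set fully, dry off surface moisture, then try the brush and a few fed larvae. If it holds, Monday's preparation was at fault. If it still tears, try another tub or go to 2.5 to 3%. Avoid bubbles and nicks, which give larvae somewhere to start digging.

Repeat the recordings made on the soft plates, including those of larvae that stayed on top, because firmness also affects crawling speed.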